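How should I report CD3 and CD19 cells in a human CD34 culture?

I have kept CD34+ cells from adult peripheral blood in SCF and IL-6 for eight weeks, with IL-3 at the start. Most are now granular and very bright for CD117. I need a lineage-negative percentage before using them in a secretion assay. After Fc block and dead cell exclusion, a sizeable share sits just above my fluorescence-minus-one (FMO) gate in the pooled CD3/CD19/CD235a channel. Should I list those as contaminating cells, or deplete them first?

**Best answer**

Hold off on both. Your granular, CD117-bright cells are probably mast cells, which can bind antibodies nonspecifically even after Fc block. Your FMO contains no lineage antibodies and cannot reveal that binding, so it may be making your culture look contaminated.

Repeat the stain with a tube containing everything in your panel, but substitute controls matched for isotype, fluorochrome, and concentration for the three lineage antibodies. Draw the gate above the dim population in that tube. This is the change that matters most.

To reduce the binding itself, add heparin with the Fc block to the full stain, FMO, and isotype tubes. Choose the lowest dose that moves the isotype close to the FMO while leaving fresh blood lymphocytes fully bright. Keep one isotype tube free of heparin, and add FcεRIα in a separate channel.

This advice rests mainly on qualitative mouse observations, so test it on your cells. The dim isotype events should carry mast cell markers and diminish with heparin, while real T and B cells should clear the new gate. If the smear behaves differently, check viability, antibody concentration, and compensation.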